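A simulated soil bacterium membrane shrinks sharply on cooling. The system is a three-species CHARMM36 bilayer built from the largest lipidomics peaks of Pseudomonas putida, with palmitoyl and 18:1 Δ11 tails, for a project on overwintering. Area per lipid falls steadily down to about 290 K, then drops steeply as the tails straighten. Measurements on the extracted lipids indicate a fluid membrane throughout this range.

The likely cause is that keeping only dominant lipids raised saturation and removed chain variety, letting tails pack too neatly. Recount saturated chains across the whole analysis and match that fraction at unchanged headgroup ratios, including a lipid without saturated tails if necessary. Next, substitute 18:1 Δ9 for Δ11, because a bend nearer the middle disrupts packing more. Evidence is mixed and comes from E. coli models, so verify the repair by comparing area, thickness and trans dihedral fraction with a full-composition simulation at several temperatures, especially the coldest.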